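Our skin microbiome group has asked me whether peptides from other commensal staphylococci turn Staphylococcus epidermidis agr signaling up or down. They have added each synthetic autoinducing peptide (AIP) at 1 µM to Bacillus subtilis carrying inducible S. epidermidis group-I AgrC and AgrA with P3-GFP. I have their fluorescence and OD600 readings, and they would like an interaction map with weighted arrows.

These readings combine basal AgrA activity with whatever a peptide does to AgrC in a foreign cell. Both can distort my arrows. With S. aureus AgrC-I in Bacillus, background can squeeze the window to twofold, and the native inhibitor AIP-III gives around 70% activation. An S. epidermidis reporter on less inducer can offer roughly thirtyfold, yet some inhibitors still activate it. A wide window therefore won't guarantee direction.

I'll measure ours with uninduced, induced vehicle and saturating cognate wells. Few peptides have been characterized this way, so I'll also run known inhibitors alone. Each score will be (F_sample − F_vehicle)/(F_cognate − F_vehicle), with F as blank-corrected fluorescence per OD600 and negatives preserved.

Above all, I need every peptide retested at 1 µM against 200 nM S. epidermidis AIP-I. An apparent activator that lowers that signal is a partial agonist here, and its arrow may really be inhibitory.

Weights must come from dose–response curves, since unequal agonists can look identical at 1 µM. I'll draw the arrows dashed until an S. epidermidis reporter confirms them.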